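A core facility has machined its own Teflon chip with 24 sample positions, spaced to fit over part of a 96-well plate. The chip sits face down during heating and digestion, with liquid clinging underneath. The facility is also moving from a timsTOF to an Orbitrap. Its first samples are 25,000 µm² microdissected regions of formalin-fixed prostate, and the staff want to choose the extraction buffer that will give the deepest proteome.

**1. Which buffer should they start with?**

They should cover each region with 13 µL of 25 mM triethylammonium bicarbonate (TEAB) in water, with no detergent. Dilute TEAB tends to outperform both 100 mM TEAB and ammonium bicarbonate in this format.

**2. Why not add the customary dodecyl maltoside (DDM), at least at a low dose?**

DDM limits losses to plastic walls, but a droplet hanging from Teflon touches only a small, poorly adsorbing surface, so there is probably little to rescue. Detergent also lowers the surface tension holding the droplet. Expect identifications to peak at zero and fall as DDM rises. Neither the number of chip positions nor the mass analyser changes what the droplet touches.

**3. How can they confirm the choice?**

Findings differ between laboratories, so they should compare 0%, 0.02% and 0.2% DDM on at least five matched prostate regions each. They should search each condition separately, then compare identifications, coefficients of variation and missed cleavages. Reagent and empty-membrane blanks will reveal the background.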